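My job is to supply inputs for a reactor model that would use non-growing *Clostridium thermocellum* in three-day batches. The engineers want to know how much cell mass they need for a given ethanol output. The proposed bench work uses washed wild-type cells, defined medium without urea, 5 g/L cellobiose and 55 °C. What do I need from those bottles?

I need rates across all three days, and urea-free cells quit after about one, with half the sugar or so untouched. I'd be sizing the reactor around nitrogen starvation.

Cells short of sulfur stop growing and carry on fermenting. I have no head-to-head evidence that they do better, but it's the sensible choice. So urea stays, sodium sulfate goes, and cysteine drops tenfold to 0.01 g/L. I'll deoxygenate carefully, avoid sulfide, wash anaerobically and inoculate at OD600 0.6 to 0.7. My clock starts when OD levels off, about one doubling later.

Two things could still make me underestimate the cell mass. First, some disappearing cellobiose only becomes glucose. I'll measure both and count as fermented the moles consumed minus half the moles of glucose released. Second, these cells also slow down, quickly at 55 °C, so I can't extend an early rate across the batch.

Lactate will take a substantial share of the carbon, so I'll measure that too. I'll give the engineers corrected rates per biomass and ethanol yields for each interval, marked as sulfur-limited values.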